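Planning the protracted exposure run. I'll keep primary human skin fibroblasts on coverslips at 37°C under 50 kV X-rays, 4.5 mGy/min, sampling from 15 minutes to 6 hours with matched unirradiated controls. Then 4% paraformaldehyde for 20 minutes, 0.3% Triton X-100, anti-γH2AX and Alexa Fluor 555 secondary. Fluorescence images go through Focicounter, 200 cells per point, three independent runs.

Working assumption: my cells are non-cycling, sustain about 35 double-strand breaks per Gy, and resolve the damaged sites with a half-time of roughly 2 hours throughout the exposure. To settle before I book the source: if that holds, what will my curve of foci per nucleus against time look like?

Starting at the source, 4.5 mGy/min is 0.27 Gy/h, giving about 9.5 breaks per nucleus per hour. A 2-hour half-time corresponds to a removal constant of 0.35 per hour, so loss increases as sites accumulate. Non-cycling cells add no replication foci and dilute none by division. The excess over controls is therefore N(t) ≈ 27 × (1 − exp(−0.35t)), with t in hours.

The first place that accounting could slip is the dose reaching the nucleus. At 50 kV, glass releases short-range photoelectrons into flat cells attached to it. If your coverslips are glass and the calibration ignores this, the nuclear dose could be appreciably higher, very roughly up to double. That would scale the curve upwards without changing its time constant.

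Next, each break must become a visible focus. Phosphorylation takes several minutes, so the youngest breaks are missed. This could noticeably lower the 15-minute point but matters little later. Prompt fixation stops repair, and chromatin-bound γH2AX stays put through Triton and washing.

Finally, Focicounter can merge neighbouring foci or miss those outside the focal plane. With a couple of dozen in a broad, flat nucleus, I would expect modest undercounting, far too little to create the bend by itself.

If your assumption holds, the curve will rise almost linearly at first, then bend smoothly towards a plateau. Expect roughly 2 excess foci per nucleus at 15 minutes (probably slightly fewer), 8 at 1 hour, 14 at 2 hours, 20 at 4 hours and 24 at 6 hours. The last point is about 88% of the steady state of 27, so it will still be climbing gently, with about 57 breaks formed in total. Those heights assume that 4.5 mGy/min is the dose to the cells, so check whether the dosimetry accounts for the coverslip.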